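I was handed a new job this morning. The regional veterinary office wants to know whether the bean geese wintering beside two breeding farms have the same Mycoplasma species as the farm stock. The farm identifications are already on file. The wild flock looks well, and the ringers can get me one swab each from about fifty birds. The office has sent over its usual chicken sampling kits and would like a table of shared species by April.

That table depends on my finding the wild carriers first. If I follow chicken practice and swab throats, I could miss nearly all of them and wrongly call these organisms a farm problem. Healthy wild geese often harbour them too, in the cloaca. So I'll request swabs of the cloacal lining, screen by genus-specific 16S PCR with an inhibition control, and identify positives by species PCR or sequencing. The evidence is slim, so I'll also compare both sites in any fresh hunted carcasses. Even shared species won't prove transmission.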